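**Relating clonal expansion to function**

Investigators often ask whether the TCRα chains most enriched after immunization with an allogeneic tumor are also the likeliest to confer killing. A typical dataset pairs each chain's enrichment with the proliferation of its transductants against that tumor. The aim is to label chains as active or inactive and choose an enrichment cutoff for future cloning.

Before fitting any cutoff, screen the chains against splenocytes bearing the tumor's MHC haplotype as well as against the tumor. Send those positive in either assay to a killing test, and label them active only if they outkill control T cells while sparing a syngeneic tumor. Killing need not be accompanied by measurable proliferation, so tumor-only labels can misclassify about half the killers and distort the cutoff. Because that fraction is uncertain, compare both screens with killing in your own system, including some chains that failed both.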